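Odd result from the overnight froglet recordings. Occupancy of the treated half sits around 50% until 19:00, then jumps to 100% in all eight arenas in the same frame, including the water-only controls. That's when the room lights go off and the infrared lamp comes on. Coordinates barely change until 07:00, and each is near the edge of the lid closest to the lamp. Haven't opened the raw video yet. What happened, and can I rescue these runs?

The tracker has almost certainly locked on to the infrared lamp's reflection in each lid. Eight froglets wouldn't move in the same frame, so discard the coordinates from 19:00 to 07:00. Whether you can recover those hours depends on the raw video, so open it just after the switch and at a few later points.

- If the froglets are visible, retrack the night separately, using a background built from infrared frames, a new threshold and a mask over the glare. Check about 50 frames by eye.
- If they're too faint to track, score their side by hand every 15 minutes, which is usually enough for occupancy.
- If glare hides part of the floor, assign a side only when entries and exits make it clear. The blind spot is on the treated half, so simply dropping those frames would mimic avoidance.
- If the picture is washed out, repeat the nights. The data before 19:00 should still serve as a lights-on test, but if they cover only an hour or so, 50% is inconclusive because avoidance can take longer to show.

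Before the next run, move or diffuse the lamp until its reflection misses the camera, or swap the lids for matt mesh. Then track a froglet-sized dummy for five minutes with the room lights off. Alternate the treated side between arenas too, since it appears to face the lamp in all eight, which confounds treatment with any warmth from it.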